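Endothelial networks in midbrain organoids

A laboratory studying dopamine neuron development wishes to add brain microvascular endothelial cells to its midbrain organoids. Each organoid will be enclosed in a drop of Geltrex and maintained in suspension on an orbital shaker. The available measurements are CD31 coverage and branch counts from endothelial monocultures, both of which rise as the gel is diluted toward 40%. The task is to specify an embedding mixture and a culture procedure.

The appropriate starting mixture is 80% Geltrex. Monocultures show how well cells connect within gel, but an embedding drop is a temporary vehicle. While it degrades and the organoid enlarges, endothelial cells arrive at the tissue surface, form networks and extend inward. Poor branching in gel alone therefore does not exclude a concentration.

The drop must also withstand handling. Although 60% gives more branched networks, it breaks easily. At 95%, degradation is slower and vessels are wider, sparser and discontinuous. The following procedure, developed for cerebral organoids, balances these demands.

1. On day 8, or the model's usual embedding day, suspend endothelial cells at 10 million per mL in cold endothelial medium.
2. On ice, add 5 µL to 20 µL of Geltrex per organoid, giving 50,000 cells. Avoid doses of 500,000 or more, which deposit in layers.
3. Enclose each organoid in this mixture on dimpled Parafilm. Set for 30 minutes at 37°C and rinse gently into anti-adherence-treated six-well plates.
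4. Culture without shaking for three days in one part endothelial medium to seven parts expansion medium, with 50 ng/mL VEGF.
5. Substitute maturation medium in that mixture and shake at roughly 85 rpm, adjusted for the instrument. Feed every three to four days until day 40.

These thresholds rest on narrow evidence and may shift with tissue or gel lot. Include neighboring concentrations, such as 70% and 90%, at 2,000 cells per µL, using actual organoids, transfers and shaking. Record intact drops and their area over time. Quantify CD31 coverage, junction density and free ends, and verify ingrowth in sections. Adopt a thinner gel only when networks on the organoids are inadequate and the softer drops survive. Visible networks do not establish perfusion, barrier tightness or inflammatory responses, each of which requires separate testing.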